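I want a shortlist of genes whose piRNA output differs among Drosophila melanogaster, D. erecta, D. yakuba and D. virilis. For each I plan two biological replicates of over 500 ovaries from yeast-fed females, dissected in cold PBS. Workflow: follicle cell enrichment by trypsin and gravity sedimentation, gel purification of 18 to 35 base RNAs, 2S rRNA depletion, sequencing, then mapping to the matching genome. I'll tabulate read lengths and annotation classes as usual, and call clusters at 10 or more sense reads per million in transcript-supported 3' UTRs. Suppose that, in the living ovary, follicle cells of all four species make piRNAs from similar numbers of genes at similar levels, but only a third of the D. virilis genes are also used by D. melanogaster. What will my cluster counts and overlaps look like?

Let's start with similar piRNA output in the living ovaries and ask what could make one species look poor. Trypsin and sedimentation might recover follicle cells unequally. Lower yield alone would hardly matter, because we start with over 500 ovaries and normalise per million reads. Purity matters more, since germline piRNAs enlarge the denominator. A twofold dilution would lose genes between 10 and 20 reads per million, while erasing most strong clusters would take something like tenfold.

Do we have a reason to expect that? These species share the same basic egg chamber structure, all are yeast-fed, and trypsin does not depend on a species-specific marker. Modest differences are plausible, but wholesale failure is unlikely. Our length and annotation tables should also reveal heavy degradation, residual rRNA or a large shift towards transposon reads.

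We might also lose clusters through poorer annotation outside D. melanogaster. However, mapping to each matching genome and using transcript-supported UTRs removes most of that bias, leaving scattered misses.

So we should see broadly similar cluster counts in all four species, with about a third of the D. virilis genes also called in D. melanogaster, perhaps slightly fewer as borderline genes cross the cutoff. If each had 300 clusters, we would expect roughly 100 shared and 200 particular to each, or a fifth of their combined list. D. erecta and D. yakuba will probably overlap more with D. melanogaster, although your premise doesn't fix those numbers. We can build the shortlist from orthologues with large differences in both replicates.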